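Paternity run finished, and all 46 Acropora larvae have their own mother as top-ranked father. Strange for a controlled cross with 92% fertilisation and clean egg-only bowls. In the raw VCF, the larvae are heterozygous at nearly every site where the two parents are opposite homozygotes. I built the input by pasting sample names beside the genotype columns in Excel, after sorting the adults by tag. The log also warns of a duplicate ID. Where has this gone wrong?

The names almost certainly came apart from the genotypes in Excel. Sorting the adults by tag changed the order of the labels but not the data, so the true father's genotype probably carries the mother's ID. The cross itself looks sound, because selfed larvae could not be heterozygous where the parents are opposite homozygotes.

To confirm it, take about twenty of those sites and compare both adults in your input against the raw VCF. If the entry named as the mother has the father's alleles, you have found it. Then search for the duplicated ID, since her name may have been pasted over his or entered twice.

If the genotypes match their labels, check the run setup. The mother may be in the candidate father list without being assigned as the known mother, in which case she can rank highly simply because she shares an allele with every larva at every locus. Check also that the father wasn't dropped as the duplicate.

Rebuild the input by script directly from the VCF, taking the sample order from bcftools query -l and joining metadata by unique ID. Specify the known mother and rerun. You can leave her among the candidates as a selfing check. The warning should disappear and the intended father should rank first, with mismatches near your genotyping error rate. Redo any other analysis that used that spreadsheet.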